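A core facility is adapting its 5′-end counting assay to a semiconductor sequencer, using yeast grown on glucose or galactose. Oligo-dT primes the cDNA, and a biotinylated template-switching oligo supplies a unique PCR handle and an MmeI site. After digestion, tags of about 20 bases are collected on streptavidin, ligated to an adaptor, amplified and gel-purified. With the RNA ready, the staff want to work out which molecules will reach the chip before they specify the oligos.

A molecule is sequenced efficiently if it has biotin, the switching oligo's handle, a ligated adaptor and the right length. Apply those conditions to three candidates.

1. A true 5′ tag meets all four.
2. Suppose reverse transcriptase copies an oligo-dT primer to its free 5′ end and then switches templates. The product gains biotin, the handle and the MmeI site. Because MmeI cuts at a fixed distance, this false tag also meets all four.
3. A poly(A)-end fragment made with biotinylated oligo-dT binds the beads, but lacks the handle and should not amplify exponentially.

Biotinylating only the switching oligo therefore excludes the third candidate, which PCR would reject anyway, while admitting the second. It follows that you should **put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo**, so that a bulky group obstructs the unwanted switch.

The argument fails if the oligos share a handle or capture alone selects 5′ ends. The mechanism is untested, and the slim evidence for suppression concerns EcoP15I libraries. For MmeI, split one RNA sample between modified and plain primers, and compare the fractions of unfiltered reads containing primer sequence in either orientation.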